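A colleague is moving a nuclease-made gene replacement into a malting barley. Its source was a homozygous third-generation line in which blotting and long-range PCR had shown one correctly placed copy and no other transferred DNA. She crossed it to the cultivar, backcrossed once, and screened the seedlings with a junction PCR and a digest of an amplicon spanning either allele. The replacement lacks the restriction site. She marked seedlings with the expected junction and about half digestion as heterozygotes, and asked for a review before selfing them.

Her calls are sound, and she should self the marked plants.

The same gel pattern is unreliable in primary transformants when the donor carries the target's promoter. In those plants, recombined donor can create the junction at a random location, and continued cutting can alter leaf tissue without changing the germline. Fully resistant plants are then probably the better candidates, because loss of both sites suggests strong, early nuclease activity.

These seedlings, however, descend from a verified line with no other transferred DNA. There is no stray donor to provide a misleading junction and no nuclease to create new sectors. The replacement has already passed through the germline. Each seedling received an original allele from the cultivar, so half digestion with a junction means what it appears to mean. A fully resistant sample would call for checking the digest or the pedigree.

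The routine procedure is sufficient.

1. Include the cultivar, which should cut completely, and the source line, which should remain uncut, as controls.
2. Keep junction-positive seedlings whose cut signal is roughly half the total. About half of a backcross family should qualify.
3. Self the chosen plants and genotype about twelve offspring from each. The probability of at least one replacement homozygote among n offspring is 1 − 0.75^n, which is 97% for twelve. She should grow more if she also wants to select for malting traits.
4. Identify offspring that retain the junction and are negative in a PCR specific to the original allele.
5. Confirm by size or sequencing that their spanning product contains only the replacement, and collect their seed.

Both ends of the event were established in the source line, so she does not need to repeat the blots for each backcross plant.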